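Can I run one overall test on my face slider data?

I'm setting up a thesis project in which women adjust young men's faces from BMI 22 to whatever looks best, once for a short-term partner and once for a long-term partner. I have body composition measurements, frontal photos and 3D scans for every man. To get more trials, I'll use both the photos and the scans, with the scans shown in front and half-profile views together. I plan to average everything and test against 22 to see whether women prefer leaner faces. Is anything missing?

Analyze the photos and scans separately first, because format can decide your answer. Expect frontal photos to be slimmed by about one BMI unit and two-view 3D faces to stay near 22. An overall average could suggest a general liking for leanness that comes wholly from the photos.

1. Base each prediction on data from the matching format, even if other people did the rating. Changing raters or the men behind the transform tends to matter by only a tenth or two. If you have only photo data, add about 1.4 units for the scans.

2. Make separate fat and muscle transforms, since BMI mixes them. Rank the men on each component, controlling for age, height and the other component, and average about ten faces at each extreme. Then use new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Fifteen steps across ±4 units will do. Muscle tends to increase perceived masculinity throughout that range, while fat adds little above 22.

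3. Have every woman adjust both formats in randomized blocks. Subtract her photo mean from her scan mean, and average those differences to get your own offset.

4. Test each format against 22 before considering any pooling.

5. Compare short-term with long-term settings within each format, and test the interaction with format. Expect roughly half a unit more muscle for short-term partners and no dependable change in fat. That contrast can hold in both formats even when absolute settings differ.

6. Check any mean near the midpoint, because indifferent responding lands there too. Inspect trial-level distributions, confirm that raters can see the transform, or shift the range.

Treat 1.4 as provisional, since it comes from one laboratory and a few young white male faces. Remeasure it for other populations or starting weights. Viewpoint, rendering or landmarking could be responsible, and a front-only 3D condition would help separate the first two. Neither format is known to reflect real-life preferences better.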